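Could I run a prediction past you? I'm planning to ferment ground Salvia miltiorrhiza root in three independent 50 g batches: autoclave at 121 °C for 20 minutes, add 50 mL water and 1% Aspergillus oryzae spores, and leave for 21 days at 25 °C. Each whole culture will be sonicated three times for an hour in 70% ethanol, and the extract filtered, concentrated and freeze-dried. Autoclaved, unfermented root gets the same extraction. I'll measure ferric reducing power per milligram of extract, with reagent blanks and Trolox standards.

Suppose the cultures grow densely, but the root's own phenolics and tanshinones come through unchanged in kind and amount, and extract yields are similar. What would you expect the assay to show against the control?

Ferric reducing power adds up all the reductants present, so unchanged root compounds in a similar mass of extract should contribute the same signal per milligram. Both groups also share the autoclaving. You are extracting the fungus too, so could its metabolites raise the reading? Some will reduce iron, but this root is rich in salvianolic acid B and related catechols, which are very strong reductants. Mycelial extract is largely sugars, polyols and peptides, and I'd roughly estimate it to be ten times weaker or more by weight. Even dense growth should add little against that background. I'd expect about the same reducing power as the control, perhaps slightly higher.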